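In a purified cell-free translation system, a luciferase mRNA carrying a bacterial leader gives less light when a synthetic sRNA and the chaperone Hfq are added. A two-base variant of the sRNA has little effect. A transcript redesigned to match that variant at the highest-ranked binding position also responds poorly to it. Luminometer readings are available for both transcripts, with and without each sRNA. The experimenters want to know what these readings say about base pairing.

Start with how a reading arises. For transcript r and sRNA s, background-corrected light is L(r,s) = B(r) × T(r,s), where B is output without sRNA and T is the fraction of translation remaining. Leader substitutions can alter B, so cancel it within each transcript: fold repression is F = L(r, no sRNA) / L(r,s) = 1/T.

Next, T depends on which duplexes form. Suppose the same sRNA segment can pair at sites X and Y, and a two-base mismatch disrupts either duplex. The available contacts follow directly.

| Transcript | Original sRNA matches | Variant matches |
|---|---|---|
| Unchanged | X and Y | Neither |
| X compensated | Y | X |
| Y compensated | X | Y |
| Both compensated | Neither | X and Y |

If strong repression needs both contacts, the variant fails in the second row even though X is real. Any repression through Y alone also remains available to the original sRNA. Only the last row fully reverses the first, so the existing readings cannot exclude pairing.

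The procedure follows from needing that last row.

1. Find every candidate, since an overlooked site stays unrepaired. Search the complete leader and early coding sequence with the 10–15 sRNA nucleotides around the change. Allow wobbles, rerun with X masked, and check visually for weak matches.
2. Draw each duplex and choose compensating bases that preserve folding, the start codon and the Shine-Dalgarno core.
3. Make all four transcripts, the last with four substitutions. Translate each with buffer, original sRNA and variant, and calculate F.
4. Infer that both sites contribute if only the last transcript switches specificity. Infer probable redundancy if both middle transcripts respond to both sRNAs.
5. Compare the two sRNAs in gel shifts on the doubly compensated RNA.

If no Y exists or joint repair fails, consider misfolding, a mistaken prediction or an indirect effect. This reasoning does not say how often both contacts are needed, and proving simultaneous occupancy requires a stoichiometry measurement.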